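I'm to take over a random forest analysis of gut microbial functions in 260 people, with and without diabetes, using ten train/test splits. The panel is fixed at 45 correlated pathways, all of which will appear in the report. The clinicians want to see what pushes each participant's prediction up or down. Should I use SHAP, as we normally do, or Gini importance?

Correlated features scored across splits remind me of consensus shortlists, where one slip below a cutoff eliminates a candidate. There, SHAP can leave nothing while Gini averaged over 20 forests keeps a list at similar accuracy. Labs disagree, so anyone shortlisting should compare both, and look at early rounds in case easy classification has concealed overpruning.

But those losses need a cutoff, and I have none. All 45 pathways stay, however their ranks move.

That leaves the clinicians' question. Gini gives one unsigned value per pathway for the whole model, whereas SHAP gives signed contributions for each person. I'll compute SHAP for the held-out participants as usual and report the full panel.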